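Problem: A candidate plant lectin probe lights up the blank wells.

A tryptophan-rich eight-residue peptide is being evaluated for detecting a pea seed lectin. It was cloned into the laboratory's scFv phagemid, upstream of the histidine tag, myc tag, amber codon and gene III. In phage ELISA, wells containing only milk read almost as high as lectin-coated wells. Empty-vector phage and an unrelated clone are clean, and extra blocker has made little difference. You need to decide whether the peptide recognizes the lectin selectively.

Move the same peptide onto a three-alanine spacer and retest it before rejecting it. Use inverse PCR to delete the tags and amber codon, leaving signal peptide, peptide, three alanines and p3. Anti-phage detection needs no tag.

Antibody vectors often put about 25 residues between insert and p3, and a hydrophobic peptide combined with that stretch can bind blocked wells despite being selective. Your clean controls lack this combination, so they cannot exclude it. Extra blocker merely retests the same fusion.

Titrate both versions at matched virion concentrations on lectin and on milk alone, including peptide-free phage for each vector.

- If background falls and lectin binding persists, keep the peptide in the short vector.
- If background remains, investigate binding to plastic or milk components.
- If lectin binding disappears, try a longer spacer, since the site may be recessed.

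The evidence for this remedy is narrow, and its mechanism is unresolved. Let the paired titration decide for your clone, then confirm selectivity with synthetic peptide in the intended detection format.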